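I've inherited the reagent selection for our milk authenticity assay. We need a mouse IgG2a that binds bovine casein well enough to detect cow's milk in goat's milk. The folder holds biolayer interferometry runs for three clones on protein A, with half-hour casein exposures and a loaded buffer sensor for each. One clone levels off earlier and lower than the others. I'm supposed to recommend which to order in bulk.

Normally I'd subtract the buffer traces and compare plateaus, but that only corrects loss of unoccupied antibody. Casein binding might hasten a clone's departure from protein A. That low plateau could be gain balanced by shedding, even with a motionless reference.

I can't predict which clones do this, so I'll give each up to two hours in my strongest casein solution, beside equally loaded sensors in buffer and unrelated protein. If casein alone makes the raw signal sink faster than buffer does, I'll compare the clones covalently coupled before ordering anything.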